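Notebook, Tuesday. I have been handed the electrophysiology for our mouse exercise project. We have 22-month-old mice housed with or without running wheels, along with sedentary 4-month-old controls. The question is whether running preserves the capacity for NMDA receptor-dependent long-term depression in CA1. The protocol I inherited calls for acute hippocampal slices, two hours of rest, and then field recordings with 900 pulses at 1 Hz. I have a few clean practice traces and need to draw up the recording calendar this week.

The two-hour rest is what I need to reconsider. In rat slices, this form of LTD can take hours to emerge, and old tissue takes longer, even with a steady baseline. If mice behave similarly, I could match every rest period and still find an age deficit that would fade by evening. Running might even appear protective just by shortening the lag.

The guidance rests on male rats in one laboratory, so I need my own pilot. I will spread trains from about two to eight hours after dissection and plot LTD against that interval for all three groups. I will test the group-by-time interaction, nesting slices within mice. My provisional window is 5–7 hours, but I will move it if any curve is still climbing.

For each mouse, I will do the following.

1. I will start a clock at dissection.
2. I will hold the slices at 28–30°C for five hours or more. The carbogenated solution will contain, in mM, 124 NaCl, 3.5 KCl, 2.5 CaCl₂, 1.5 MgSO₄, 26.2 NaHCO₃, 1.2 NaH₂PO₄ and 11 glucose. That keeps calcium/magnesium above 1.5, which matters because a ratio of 1 gives late, small LTD.
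3. I will record submerged in the same solution at 25–28°C, giving at least 10 minutes each to stabilisation and baseline.
4. I will start trains inside the confirmed window, balancing times across groups. I can budget about two slices per rig.
5. I will score LTD as 100 × (1 − slope 30–40 minutes post-train / baseline slope).

I also need to see 80 µM D-APV block it in that window. If old slices lag, separate ones can get 100 µM D-serine to probe weak co-agonist activation. It stays out of the main bath because it could inflate late aged LTD.

Late recordings might conceal something that matters in the living mouse, so any broad aging claim will need a separately reported 3–5 hour series too.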